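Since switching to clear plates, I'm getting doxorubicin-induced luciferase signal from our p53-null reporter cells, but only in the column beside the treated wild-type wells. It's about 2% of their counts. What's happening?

That's almost certainly light leaking from the bright wild-type wells. Clear plastic lets luminescence travel sideways, and 2% confined to the neighbouring column fits that well.

1. Go back to opaque white plates, which should fix it and increase your signal. If you need to see the cells, use white-walled, clear-bottom plates and add white backing before reading.
2. To use up the clear plates, grow and lyse the cells in them, then transfer the lysate to a white plate.
3. If you have to read in clear plates, put the two lines on separate ones, since an empty column only reduces the leak.

To confirm it on your next run, put cell-free wells beside the treated wild-type wells. They should show about the same 2%, while the null lysates should fall to baseline in a white plate. If those stay high, look for carryover of cells or lysate, and pipette the nulls first with fresh tips.

For the existing data, exclude that column and recheck any other dim wells beside bright ones, especially vehicle controls, where leaked light would shrink your fold induction.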